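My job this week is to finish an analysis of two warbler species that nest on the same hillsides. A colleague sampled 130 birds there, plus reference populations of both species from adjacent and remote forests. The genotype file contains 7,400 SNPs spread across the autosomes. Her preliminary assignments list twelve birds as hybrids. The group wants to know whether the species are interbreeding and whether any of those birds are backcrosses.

Twelve out of 130 is about the share that can be spurious when assignments rest on ten or so microsatellites. Alleles there can mutate to matching lengths in different species, and a few coincidences make a pure bird look admixed. This file, though, has 7,400 SNPs. Chance matches at a handful of sites cannot imitate ancestry across a genome, so I will take the standard route.

First I will filter on call rate and depth, remove duplicate samples, check for contamination and batch effects, and thin tightly linked sites.

Next comes a principal component analysis. Recent hybrids should lie between the species on the axis that separates them. I will then estimate ancestry proportions in Structure with K = 2, using replicate runs to check convergence.

For the classes, I will choose a few hundred well-spaced SNPs with the largest frequency differences between the references. Those go into NewHybrids with the usual six categories: two parentals, F1, F2 and a backcross in each direction. I will record every bird's posterior probabilities.

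Then I will plot ancestry against heterozygosity at sites fixed for different alleles in the two species. F1s should have half their ancestry from each and be heterozygous almost throughout. F2s should also be near half in ancestry, but heterozygous at about half the sites. First backcrosses should be near one quarter or three quarters in ancestry, again with about half the sites heterozygous.

Finally I will report the number in each class, any birds whose class is ambiguous, and the overall hybrid frequency with its interval. Birds with clear mixed ancestry after ordinary quality control can be called hybrids outright, and well-supported backcrosses would mean that at least some hybrids have bred. I see no reason to order a second set of markers.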